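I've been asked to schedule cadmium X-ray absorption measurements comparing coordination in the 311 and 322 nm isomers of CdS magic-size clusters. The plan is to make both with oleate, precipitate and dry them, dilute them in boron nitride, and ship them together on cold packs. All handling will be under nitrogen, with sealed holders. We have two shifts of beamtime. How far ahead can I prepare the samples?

Most people would worry about oxidation in transit, but nitrogen and sealed holders cover that.

What bothers me is that the schedule treats isolation and storage as pauses in which a fragile compound stays as it was. Conditions chosen for one job can do a second, leaving relatives of the compound under its label. Hydrochloric acid, used to remove a protecting group, can also strip bromine from a very electron-rich ring or replace it with chlorine, probably by reversing the bromination.

Here, purification can convert some oleate-capped clusters into ordinary quantum dots, for reasons unknown. Separately, 322 nm powder can switch to 311 nm at 15 °C, and back at 50 °C. Dots would pull both averages toward dot-like coordination, and the cold packs could leave me comparing one isomer with itself. I might conclude that the two hardly differ.

So I'll prepare the cadmium precursor with phenylacetic acid from the outset, since those clusters better withstand purification. Experience varies between labs, so I'll take absorption spectra through every wash and after drying, rejecting material with new long-wavelength absorption. Then I'll hold trial powders at candidate shipping temperatures and time any peak shift. That sets my lead time. Each isomer will travel at its own tested temperature, stay there during measurement, and get another absorption spectrum afterwards.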